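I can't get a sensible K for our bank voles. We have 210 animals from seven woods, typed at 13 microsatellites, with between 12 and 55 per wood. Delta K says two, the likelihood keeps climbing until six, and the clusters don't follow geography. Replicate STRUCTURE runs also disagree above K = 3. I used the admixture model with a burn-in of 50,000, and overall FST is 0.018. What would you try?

There may be no distinct clusters to find. STRUCTURE struggles at an FST of 0.018 with 13 loci, and delta K cannot select one. I'd try this:

1. Check for families with COLONY and thin large sibships, since littermates create spurious clusters. Screen for null alleles too.
2. Rerun with LOCPRIOR by wood and correlated frequencies. For your uneven sampling, infer a separate alpha per cluster, starting near 0.15.
3. Run K from 1 to 8 with 20 replicates, 200,000 burn-in and 500,000 iterations, then compare solutions in CLUMPAK.
4. Subsample to at most 20 per wood and see whether the pattern holds.

If every vole remains split similarly among clusters, report weak differentiation without discrete groups, supported by pairwise FST and a test of isolation by distance.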